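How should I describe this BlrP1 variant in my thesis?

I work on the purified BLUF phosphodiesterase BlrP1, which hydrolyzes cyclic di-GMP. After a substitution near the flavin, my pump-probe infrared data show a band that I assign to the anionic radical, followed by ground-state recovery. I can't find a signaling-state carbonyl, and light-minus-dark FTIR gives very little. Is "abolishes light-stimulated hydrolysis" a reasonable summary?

That wording could describe a working enzyme as dead. Pump-probe data tell you the yield from one excitation. If the signaling state persists for seconds or longer, constant illumination can build up plenty of it from a yield below your noise. Your FTIR cannot close that gap, because any protein resting in an active conformation is subtracted away.

Start with UV-visible spectra before and during prolonged blue light. A red shift of just a few nanometers is encouraging, though it proves nothing about catalysis.

The deciding experiment is hydrolysis itself. Incubate variant and wild type under constant light and in darkness, quench at several times, and quantify pGpG by HPLC. Compare absolute dark rates to look for pre-activation. Vary cyclic di-GMP, fit v = kcat[E][S]/(KM + [S]) if the curve is hyperbolic, and give kcat, KM and their ratio.

This caution rests on slim evidence from cyclase work, so only your assay can show whether it applies to BlrP1. For now, write "no signaling state was detected, and hydrolysis remains to be measured."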